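Dear student,

A microbiologist measuring a bacterium's sugary coat would naturally suppose that live cells stain best, since formalin might ruin what the antibodies recognise. For certain loosely attached coats, the reverse holds. Polyclonal antibodies still bind after fixation, and the signal is stronger, probably because the fixative tethers material that would otherwise be shed.

I mention it because a treatment's reputation for damage tells you little about whether one small, detectable feature will come through.

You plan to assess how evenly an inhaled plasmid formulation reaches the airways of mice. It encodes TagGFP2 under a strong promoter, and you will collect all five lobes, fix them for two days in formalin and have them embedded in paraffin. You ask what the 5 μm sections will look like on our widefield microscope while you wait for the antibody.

Your fluorophore is under the same suspicion as those binding sites. I wouldn't expect processing to help you as it helps the microbiologist, but cells that make a great deal of reporter can afford to lose much of it. You may well see green stretches of airway, and by waiting you would put off a delivery map that you could already have.

Strongly expressed TagGFP2 can remain visible in lung after formalin and wax, so try a few slides straight away. Warm them at about 60°C until the wax just melts, give them two 3-minute xylene baths, rehydrate, and mount in aqueous antifade with DAPI. Photograph an untreated lung at the same exposure. Other labs have had uneven success, so check a known positive against an adjacent immunostained section when the antibody arrives. Stain the neighbours of dark sections too, before concluding that the plasmid missed those airways.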